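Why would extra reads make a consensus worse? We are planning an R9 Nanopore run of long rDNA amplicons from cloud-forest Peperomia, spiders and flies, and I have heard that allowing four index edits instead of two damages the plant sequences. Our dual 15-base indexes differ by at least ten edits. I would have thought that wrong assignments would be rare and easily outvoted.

Wide spacing between indexes does not keep noisy reads in their proper samples when matching is loose. At four edits you assign about three times as many reads as at two, but taxa become mixed within samples. For plants like yours, mean consensus error climbs from around 0.2% to around 2%.

The probable explanation is that reads from other specimens get into the consensus and corrupt it. That link is an inference, whereas the mixing and the loss of accuracy are both observed.

You can see how your own pipeline behaves by demultiplexing the same data at two, three and four edits. Track the share of reads given to unused index pairs or wrong taxa, and compare consensuses with independent references while holding depth constant. Three edits is reasonable if both measures stay flat.

Design the run around two edits on each of the two indexes. Allow for 100 or more filtered reads per specimen, accept no fewer than 30, and add sequencing if subsampling shows that accuracy is still improving.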